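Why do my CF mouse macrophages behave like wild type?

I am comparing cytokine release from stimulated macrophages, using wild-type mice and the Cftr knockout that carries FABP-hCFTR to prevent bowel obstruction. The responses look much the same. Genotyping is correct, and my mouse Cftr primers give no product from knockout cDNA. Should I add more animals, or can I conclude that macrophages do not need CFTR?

Best answer: Change donors before doing either. Although FABP is described as an intestinal promoter, macrophages from this strain make human CFTR RNA at roughly the level of normal mouse Cftr, and they can make the protein too. Your mouse-specific primers cannot see it. You have probably compared two groups of CFTR-expressing cells, and adding animals would only make that comparison more precise.

Repeat the experiment with a Cftr-null line that has no rescue transgene, using wild-type littermates. If obstruction makes that impractical, delete floxed Cftr with LysM-Cre, use Cre-matched controls, and measure how complete the deletion is.

Then examine the macrophages you actually stimulate. Test DNase-treated RNA for both the disrupted mouse region and human CFTR, including wild-type macrophages, CFTR-positive human epithelial cells, and reactions without reverse transcriptase. Follow with an antibody that binds both species' protein.

Whether the human protein really restores normal behavior has not been established, so CFTR could still prove unimportant for your readout. Cells verified to lack it will let you find out.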